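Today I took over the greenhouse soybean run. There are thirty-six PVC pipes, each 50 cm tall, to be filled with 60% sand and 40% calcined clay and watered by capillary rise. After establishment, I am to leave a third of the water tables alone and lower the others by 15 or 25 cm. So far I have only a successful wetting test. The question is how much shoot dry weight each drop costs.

My first instinct was to skip plastic liners, since I am only cutting tops. But bare pipes can leave soybean stunted with shallow roots, controls included, and that would spoil my baseline. Every pipe gets a polyethylene liner, open at its base, before I add mix. This effect is unexplained and known from just one system, so I could check it by measuring shoots and root depth in extra replicates with and without liners.

Before the main sowing, I also need to see plants mature in our exact clay. Passing a wetting test does not exclude necrosis or early death.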